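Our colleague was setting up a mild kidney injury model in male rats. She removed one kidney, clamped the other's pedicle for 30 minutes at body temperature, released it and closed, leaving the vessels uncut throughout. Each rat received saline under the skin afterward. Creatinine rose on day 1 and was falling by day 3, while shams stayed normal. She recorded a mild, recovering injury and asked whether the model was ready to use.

Her reading is right, and she can proceed. Saline becomes a problem when it is flushed cold through the kidney before ischemia, where it can cause worse, longer-lasting injury than warm clamping alone. Her saline went under the skin, so the clamped kidney stayed filled with blood, and early recovery is just what she should expect. Laboratories report mixed results on flushing, so if she ever adds a flush, she should check saline against a 4 °C preservation solution and an unflushed group. This protocol needs no change.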